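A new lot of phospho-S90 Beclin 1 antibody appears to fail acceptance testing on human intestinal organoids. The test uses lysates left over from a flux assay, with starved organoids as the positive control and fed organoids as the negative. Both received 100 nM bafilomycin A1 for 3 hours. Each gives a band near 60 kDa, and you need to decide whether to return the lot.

The usual response is to blame the antibody, but this negative control is unsuitable. That bafilomycin exposure can induce real S90 phosphorylation in fed cells, probably through reactive oxygen species.

Retest with fed and starved organoids that received no drug, comparing phospho-S90 divided by total Beclin 1. A low fed signal that rises with starvation supports keeping the lot.

The drug effect is not established in organoids, so also run fed samples with bafilomycin, with and without a 1-hour pretreatment with 5 mM N-acetylcysteine. Losing the band supports an oxidative cause.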